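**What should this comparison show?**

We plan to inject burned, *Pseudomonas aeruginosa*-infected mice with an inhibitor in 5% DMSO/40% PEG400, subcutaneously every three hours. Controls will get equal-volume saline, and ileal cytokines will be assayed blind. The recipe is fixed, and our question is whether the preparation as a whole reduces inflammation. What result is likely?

**Best answer.** Those solvents raise a familiar concern, that something assumed inert shares the treatment's activity. A "neutral" RNA insert that suppresses splicing, for example, makes real suppressors look inactive beside it.

Such masking requires the activity to be in your baseline. PEG400 inhibits this organism, and the mixture can lower organ counts and inflammation even from a remote site, so a drug judged against it may seem useless.

You, however, are judging the whole preparation against saline. The solvents may well contribute, and their contribution belongs in your answer. Expect cytokines probably to fall, even if the inhibitor adds little. Go ahead with both groups, and report the difference as the effect of the complete preparation.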